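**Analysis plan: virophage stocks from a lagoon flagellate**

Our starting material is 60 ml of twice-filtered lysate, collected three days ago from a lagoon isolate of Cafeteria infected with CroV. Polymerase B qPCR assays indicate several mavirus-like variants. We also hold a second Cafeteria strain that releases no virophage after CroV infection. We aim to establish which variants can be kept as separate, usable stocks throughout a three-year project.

Each stock will be a cryopreserved cell clone with an integrated virophage. Freezing the filtrate would leave the variants mixed and reportedly abolishes infectivity, while reinducing the lagoon isolate could change the mixture.

We will inoculate the second strain at several doses without CroV and passage it for one week. Copies per host genome in washed cells will be calculated as 2^(−ΔΔCt), using a host reference gene and a one-copy calibrator, or from standard curves if no calibrator is available. Cultures at 0.1–0.3 will proceed, since most of their carriers should hold one copy. We will seed several plates at 0.3 cells per well and freeze the qPCR-positive clones.

A variant will count as preserved only after recovery from a frozen vial. Replicates will be induced with CroV, with CroV-infected unmodified host as the negative control. Twice-filtered harvests will be amplified once in unmodified host, at multiplicities of 0.01 or less for virophage and 0.1 for CroV. Acceptance requires CroV-dependent multiplication and identification by sequencing. Because recovery after years is undocumented, we will retest annually.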